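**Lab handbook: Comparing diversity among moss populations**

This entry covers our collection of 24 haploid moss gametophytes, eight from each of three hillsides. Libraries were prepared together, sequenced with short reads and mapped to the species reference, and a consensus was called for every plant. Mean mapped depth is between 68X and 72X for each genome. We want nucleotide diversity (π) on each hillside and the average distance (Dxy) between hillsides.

Most people would mask doubtful calls and average pairwise distances over all the plants, and that is the right procedure for this collection.

More work is needed when genomes differ substantially in depth. The shallower ones then look artificially close to the reference and to one another, and one has to find the depth at which distance levels off and restrict the main analysis to genomes above it. Here every plant is at about 70X. There is no shallow group to pull a hillside's estimate down, so a cutoff would only waste samples, and there is no need for depth matching or a fitted correction.

1. **Clean each genome separately.** Exclude reads with mapping quality under 20, calls with consensus quality under about 30, and positions within 5 bp of an indel. These are common sources of false differences.
2. **Mask heterozygous calls.** A haploid plant has one allele per locus, so these suggest collapsed repeats, mixed tissue or errors.
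3. **Check for close relatives.** Mask long shared tracts in one member of each related pair, because counting the same recent ancestor twice lowers diversity.
4. **Calculate every pairwise distance.** Divide the number of differences by the number of sites called in both plants. Include invariant sites so that the result is per base. A gap in some third plant has no bearing on this pair.
5. **Average by chromosome, using all 24 plants.** Pairs from one hillside give π, and pairs from two hillsides give Dxy. Keeping chromosomes apart helps reveal localized effects.
6. **Repeat without admixed tracts or inverted chromosomes, if there are any.** Either can raise diversity, and readers will want to know how much they contribute.
7. **Report the estimates with the depth range.** Absolute values may be somewhat low because very divergent sequence maps poorly at any depth, but the hillsides can be compared directly.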